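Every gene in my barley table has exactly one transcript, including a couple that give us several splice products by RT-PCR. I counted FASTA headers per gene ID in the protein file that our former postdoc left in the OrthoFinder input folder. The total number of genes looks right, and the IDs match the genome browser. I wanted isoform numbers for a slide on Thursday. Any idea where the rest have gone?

They were almost certainly removed on purpose. OrthoFinder is normally given one protein per gene, usually the longest, so your postdoc's file would have the right genes and IDs but no alternative isoforms. A folder called primary_transcripts would be a giveaway.

1. Download the full GFF3 or GTF for the annotation release that matches your IDs, from Ensembl Plants or your genome browser's source.

2. Look up your RT-PCR genes in it, and check that the file has more transcripts than genes overall.

3. Count distinct transcript IDs per gene ID, or mRNA features per Parent in a GFF3. Exporting gene and transcript IDs from BioMart and making a pivot table works too.

If the full annotation also gives nearly one transcript per gene, that reflects how it was built, as some barley annotations, including Morex V3, contain few alternative isoforms. In that case use BaRTv2, a barley reference transcriptome designed to capture them. It is based on the cultivar Barke and has its own IDs, so find your RT-PCR genes by BLAST.

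On Thursday's slide, label the numbers "annotated transcripts per gene" and name the release, since your RT-PCR may show real products that no annotation includes.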